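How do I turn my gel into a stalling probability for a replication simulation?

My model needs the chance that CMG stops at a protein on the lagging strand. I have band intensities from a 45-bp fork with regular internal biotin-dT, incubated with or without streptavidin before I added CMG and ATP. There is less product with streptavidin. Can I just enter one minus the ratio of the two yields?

Your streptavidin reached that short fork before CMG did. This alone can roughly halve yield, probably by hampering loading, so your simulation could count helicases that never started as stalled.

Remeasure by preloading CMG with ATPγS, saturating with the obstacle, and then adding ATP plus free biotin. Keep your original order and an obstacle-free reaction for comparison.

Use traptavidin or a PEG4 spacer, and confirm retention on biotin-challenged duplex without CMG, since spontaneous streptavidin loss would understate stalling. Then use the preloaded ratio, remembering that endpoints miss brief pauses.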